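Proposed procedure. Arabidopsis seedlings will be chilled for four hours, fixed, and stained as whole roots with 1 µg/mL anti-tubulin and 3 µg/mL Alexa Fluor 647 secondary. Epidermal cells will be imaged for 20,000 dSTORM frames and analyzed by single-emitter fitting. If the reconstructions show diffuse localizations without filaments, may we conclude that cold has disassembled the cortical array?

Comments. The inference rests on missing structure in a thick, richly labeled sample. When positions come from individual flashes, too much label can scatter them, through overlap and out-of-focus background, until an intact object looks dispersed.

Here, dye on bundles and deeper in the root could mimic free tubulin, exaggerating the effect of cold. Standard secondary doses can abolish filaments in whole-root dSTORM. This isn't seen in every lab, so check it first.

1. Stain unchilled roots, keeping the primary at 1 µg/mL.
2. Compare 3 µg/mL secondary with 0.02, 0.04, 0.1 and 0.4 µg/mL.
3. Take the best precision that preserves continuous filaments, probably at 0.04-0.1 µg/mL.
4. Process chilled and unchilled roots together at that dose, and infer disassembly only if the controls retain their arrays.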